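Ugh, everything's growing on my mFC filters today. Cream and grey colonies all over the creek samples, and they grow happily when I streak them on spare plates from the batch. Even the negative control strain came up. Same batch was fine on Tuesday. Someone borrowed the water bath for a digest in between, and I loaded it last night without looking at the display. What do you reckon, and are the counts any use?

My bet is that the bath was turned down to 37 °C for the digest and left there. mFC depends on 44.5 ± 0.2 °C for much of its selectivity, so a cool bath would explain both the background and your negative control growing. The restreaks don't implicate the batch if they were also incubated too cool.

The counts aren't usable, even for the blue colonies, because coliforms that aren't thermotolerant can turn blue at lower temperatures and crowding can suppress real targets. Record the run as invalid on the failed control and resample. Yesterday's water is past its holding time, so refiltering it would be indicative only.

Check the setpoint before anyone touches it, and ask the borrower what they used. Reset to 44.5 °C, verify with a calibrated thermometer once stable, and run E. coli, your negative strain and a filtration blank on the same batch for 24 hours, bagged and fully submerged. If those behave, keep the plates. If the negative still grows, try a fresh culture of it on both this batch and new medium with fresh rosolic acid, to separate a contaminated control from deteriorated plates.

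You can run the new creek samples alongside those controls to save a day. A "return to 44.5 °C" label on the bath is worth adding too.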